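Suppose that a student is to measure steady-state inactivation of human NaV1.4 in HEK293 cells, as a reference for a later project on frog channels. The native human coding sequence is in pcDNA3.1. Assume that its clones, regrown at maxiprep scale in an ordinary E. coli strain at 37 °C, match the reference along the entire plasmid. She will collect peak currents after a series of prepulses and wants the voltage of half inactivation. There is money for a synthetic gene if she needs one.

Question 1. When does a sodium channel gene need recoding for stability?

Answer. Recoding is called for when the construct rearranges under usual conditions and also in a strain for unstable DNA at 30 °C, while a stable plasmid with the same backbone stays intact. Poison frog NaV1.4 genes in pcDNA3.1 recombine in E. coli even after routine codon optimization. Versions changed at as many bases as possible, with the protein preserved, are stable and functional. The cause is unsettled, and the fix is not established beyond those genes.

Question 2. Should this student buy such a version?

Answer. She should not. Her plasmid remains correct from end to end after ordinary growth at the scale she will use, so there is no instability to cure. That fits with human NaV1.4 being clonable in this vector without apparent need for recoding. Sharing a channel name and a backbone with the frog constructs is no reason to replace it. The frog genes will need their own plan when that project starts.

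Question 3. How should she obtain her measurement?

Answer. She should save a glycerol stock of a verified clone and keep the same growth conditions, checking new preparations as she normally would. Next she should transfect HEK293 cells with the verified DNA and an EGFP marker, preparing mock-transfected cells alongside them. She should record from fluorescent cells with good seals and compensated series resistance, and confirm that their sodium currents clearly exceed the mock background.

For each cell, she should follow every prepulse with the same test pulse and divide each peak by the largest peak. She can then fit I/Imax = 1/(1 + exp((V − Vh)/k)), where V is the prepulse voltage, Vh is the voltage of half inactivation and k is the slope factor. She should report the mean Vh and its spread across cells, using the native construct throughout.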